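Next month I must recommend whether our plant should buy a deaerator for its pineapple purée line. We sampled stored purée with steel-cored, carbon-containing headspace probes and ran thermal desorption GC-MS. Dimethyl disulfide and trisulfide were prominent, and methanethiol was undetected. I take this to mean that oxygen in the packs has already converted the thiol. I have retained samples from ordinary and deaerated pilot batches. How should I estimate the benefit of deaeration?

First establish whether that pattern belongs to the purée. Probes with steel cores can return no methanethiol even when plenty is present, despite a carbon coating, and may overreport polysulfides. Oxidation on the probe is an unproven explanation, but it would mimic the pack oxidation you hope to prevent.

Remeasure with a thin-film SPME device and a single glass-jacketed PDMS stir bar. Mount both, conditioned, in the headspace of a sealed 20 mL vial holding 3 g of purée and internal standard. Keep it still at 40 °C for 150 minutes, then desorb the two together.

This pairing has a mixed record across laboratories, so validate it in pineapple. A spike of methanethiol alone near 10 µg/kg should be visible without raising either polysulfide. Prepare matrix calibrations for each compound, since the thiol responds up to a hundred times more weakly.

Then compare all three concentrations in replicate ordinary and deaerated batches of equal age. Base the purchase on those differences and on whether tasters notice an improvement.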